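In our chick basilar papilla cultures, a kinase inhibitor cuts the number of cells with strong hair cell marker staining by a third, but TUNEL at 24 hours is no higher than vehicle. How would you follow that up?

First I'd find out whether the cells are gone or just dimmer. My bet is reduced marker expression, because counting only strongly stained cells turns a modest drop in intensity into apparent loss. One negative TUNEL time point doesn't exclude death, though.

The quickest test is to restain your samples with phalloidin, DAPI and a second hair cell marker, such as myosin VIIa, otoferlin or HCA. Image matched positions at identical settings, count all hair cells by bundle or cuticular plate and nucleus, blind to treatment, and plot intensity per cell without a cutoff. The likely explanations look different:

- If the marker is reduced, bundle and nuclear counts will be normal while intensity shifts down. Wash out the drug for 48 to 72 hours to look for recovery, and use qPCR to see whether the transcript falls too. If it doesn't, check protein synthesis with a puromycin pulse, since reduced translation might dim markers in intact cells. Loss of several markers with deteriorating bundles suggests broader damage or dedifferentiation.
- If cells died before you looked, you'll see fewer nuclei in the hair cell layer and expanded supporting cell surfaces. The papilla ejects damaged hair cells, which then wash away and escape TUNEL. Sample at about 6, 12 and 24 hours with cleaved caspase-3, and check the overlying material for extruded cells.
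- If death is nonapoptotic, you may see swollen cells that take up propidium iodide before fixation. Failure of a caspase inhibitor to rescue the counts would support this.
- If the cultures are embryonic or regenerating, the inhibitor may be delaying new hair cells. Compare with tissue fixed at the start of treatment, and add EdU and Sox2 to follow proliferation and supporting cells.

Include a DNase-treated sample to prove that the TUNEL works, and an aminoglycoside-treated papilla to show what real loss looks like. If fixed samples remain ambiguous, image the same field repeatedly after labeling with FM1-43 before treatment.

Before attributing the effect to the kinase, run a dose series, confirm that phosphorylation of a known substrate falls, and reproduce the result with a structurally unrelated inhibitor.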